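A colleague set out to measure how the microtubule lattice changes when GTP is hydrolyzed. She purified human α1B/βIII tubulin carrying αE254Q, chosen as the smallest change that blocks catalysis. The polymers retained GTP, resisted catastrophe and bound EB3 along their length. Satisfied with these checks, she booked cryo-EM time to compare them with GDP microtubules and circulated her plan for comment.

Going straight to the microscope would yield an expansion near 0.8 Å, about half the best estimate of 1.7 Å. Her checks show that hydrolysis is blocked, but they cannot show that the lattice is faithful. Pure αE254Q grows and nucleates too readily, bends and often has 12 protofilaments, probably because one small perturbation repeats in every dimer.

She should interrupt that repetition with αE254N, starting at 8 µM N and 2 µM Q in 1 mM GTP. Using seeds and about 40 nM fluorescent EB3, she should scan 5–30% Q alongside each pure mutant and wild type. A saturating exponential fitted to plus-end speeds will locate the wild-type match, which must also be straight and evenly decorated. On-rate, nucleation, persistence length and protofilament number then provide further tests, and mass spectrometry of pellets confirms the ratio.

Her unsymmetrized reconstructions should use bare 13-protofilament microtubules, because EB3 pulls both pure Q and the blend to about 82.9 Å. The final number should be described as coming from a mimic.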